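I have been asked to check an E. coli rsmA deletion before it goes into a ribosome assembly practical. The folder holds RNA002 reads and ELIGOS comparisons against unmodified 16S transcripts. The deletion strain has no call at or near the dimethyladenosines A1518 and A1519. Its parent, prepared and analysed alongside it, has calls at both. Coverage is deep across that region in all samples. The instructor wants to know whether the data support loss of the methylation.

My first question is whether these calls could have appeared at all. A missing call misleads when the workflow also misses that site in wild type, as normally happens at the m5C sites, m4Cm1402 and m6A1618. Labs do not all see the same pattern, so anyone reading such data should check their own parent. Ours has both calls under the same processing, and the mutant is well covered. That problem is absent here, and I can read the comparison in the ordinary way.

I will report that the data support reduced or lost dimethylation, as expected without RsmA. For the figure, I will plot error rates for parent, mutant and transcript across the two sites and about five nucleotides on either side. A mutant rate at the transcript's level supports loss, an intermediate one suggests partial modification, and a parental one would point to the threshold.

I will not convert those rates into percentages of methylation, since they are only semiquantitative. The usual deletion PCR and a site-specific primer extension assay will finish the strain check.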